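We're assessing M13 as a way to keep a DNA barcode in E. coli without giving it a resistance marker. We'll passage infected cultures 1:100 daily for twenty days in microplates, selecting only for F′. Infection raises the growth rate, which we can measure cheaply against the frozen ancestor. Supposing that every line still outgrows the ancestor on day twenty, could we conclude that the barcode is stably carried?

You would be inferring that something is present from an effect it had more than a hundred generations earlier. In that time, an element that cells can live without may be lost through uneven inheritance, while the cells themselves adapt and produce the same effect independently.

Your barcode lasts only as long as the phage DNA carrying it, but beating the ancestor may require nothing more than adaptation to the medium. The error therefore favours apparent stability, and you might approve a carrier that most of your lines had lost.

So no, that result wouldn't establish it. Unselected M13 can become undetectable in most passaged populations while they go on growing fast, even with F′ selected. Phage-free daughters are probably responsible, though resistance hasn't been ruled out. Every five passages, spot cell-free filtrates on an overlay of susceptible ancestor. Run PCR for phage genes and the barcode too, because genomes can persist without making virions, and a phage can lose an insert.

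If you want to know whether carriage lasts unaided, keep your present lines and add replicates. To maintain the phage, run a set receiving about 1% uninfected ancestor at every transfer: 196 µl of medium, 2 µl of previous culture, and 2 µl of a 1:100 dilution of equally dense ancestor, freshly grown from frozen stock. This can retain ordinary M13, and the same assays should show whether it retains your barcoded version.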